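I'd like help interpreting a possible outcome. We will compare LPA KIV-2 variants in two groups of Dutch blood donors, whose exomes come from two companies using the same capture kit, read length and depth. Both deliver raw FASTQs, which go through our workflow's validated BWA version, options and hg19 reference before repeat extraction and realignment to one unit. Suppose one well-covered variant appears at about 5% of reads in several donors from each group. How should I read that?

Read it in the usual way, as a call for a variant carried on a small share of each donor's repeat copies.

With outsourced exomes, trouble arises when repeat reads are extracted from a provider's BAM made with a pipeline other than the validated one. That first alignment determines which reads are available, and realigning them cannot restore the missing ones. Your companies deliver raw reads, and both groups receive your validated alignment, so this mismatch is absent. A second mapping would only repeat work you have already done.

Because all copies are collapsed onto one unit, you should not expect the 50% typical of an ordinary heterozygous site. Multiply the read fraction by the donor's total KIV-2 copy number for a rough count of carrying copies. With 40 copies across both chromosomes, for example, 5% corresponds to about two. The fraction does not tell you which copies they are.

Apply your normal quality filters, count the donors who pass as carriers, and go ahead with the comparison between groups.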